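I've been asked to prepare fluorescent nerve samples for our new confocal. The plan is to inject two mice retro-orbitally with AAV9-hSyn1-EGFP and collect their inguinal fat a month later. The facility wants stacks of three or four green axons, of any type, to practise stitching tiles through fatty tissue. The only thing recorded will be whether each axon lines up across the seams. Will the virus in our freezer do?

I remember that systemic AAV9-hSyn1 can leave sympathetic and CGRP-positive sensory axons unlabelled in this fat. Labs get different results, so if I were measuring innervation, I would first check my vector by co-staining for the reporter, tyrosine hydroxylase and CGRP. But this job needs only a handful of fibres, and their identity is irrelevant. Nobody will infer density, class proportions or absence from them, and even sparse labelling gives me something to follow across a seam. I'll use the hSyn1 stock as planned and image the clearest axons.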